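Laboratory stocks bring along traits that nobody chose, and experiments get blamed for them. The fly line 109-30-Gal4, used to switch genes on in the ovary, also has a disrupted sickie gene. Crossed to a lethal sickie mutant, it yields essentially no adults carrying both, however many vials are set up.

Likewise, two copies of a worm transgene for activating egg-laying neurons with light sometimes deform those neurons, for unknown reasons. Low egg counts could then be pinned on the mutation under study. Neither problem shrinks with repetition.

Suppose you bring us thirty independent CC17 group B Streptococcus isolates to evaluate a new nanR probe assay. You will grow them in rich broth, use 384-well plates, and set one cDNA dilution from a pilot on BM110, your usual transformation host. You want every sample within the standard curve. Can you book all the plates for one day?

That schedule lets a tool strain speak for a population, so any private defect gets built into every well. Like the fly line and the transgene, BM110 does its intended job with a side effect. It transforms easily because it lacks SagCOH1II, a restriction-modification system present in about 90% of CC17 isolates. That system's methylation raises nanR transcription, and BM110 expresses the gene like a deletion mutant. Expect about 27 isolates to run above your pilot. They could overshoot the curve, making a sound assay seem unsuitable.

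Book a preliminary session first. Screen the isolates by PCR, then run cDNA dilution series from one carrier and BM110, since knowing the direction doesn't give you the size. At full efficiency, an F-fold increase lowers Cq by log2(F) cycles. Choose dilutions that cover both, then book the main day with both controls on every plate.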